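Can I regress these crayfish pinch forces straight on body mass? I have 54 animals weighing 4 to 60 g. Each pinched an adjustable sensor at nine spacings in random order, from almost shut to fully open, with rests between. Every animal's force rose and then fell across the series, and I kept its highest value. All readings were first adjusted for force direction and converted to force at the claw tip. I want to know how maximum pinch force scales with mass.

Yes, fit log maximum force against log mass and report the slope with its confidence interval.

Extra work is needed when each animal is tested at whatever opening the sensor happens to impose. Its reading is then some unknown fraction of its peak. Because the best opening angle can itself change with size, that fraction may rise or fall with mass, and correcting everyone with one force-angle curve can push the slope the wrong way. With such data, you would estimate the optimum for each size class before converting readings to peaks.

You, however, took every crayfish through nine spacings and saw its force rise and fall. You have bracketed each individual's optimum and measured its peak directly. Whether big and small claws peak at the same angle makes no difference to your regression, and a muscle model has no shortfall to restore.

Direction and leverage are already dealt with, so use the 54 maxima as they stand. Inspect the residuals for curvature and unequal spread, as you would for any scaling fit.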